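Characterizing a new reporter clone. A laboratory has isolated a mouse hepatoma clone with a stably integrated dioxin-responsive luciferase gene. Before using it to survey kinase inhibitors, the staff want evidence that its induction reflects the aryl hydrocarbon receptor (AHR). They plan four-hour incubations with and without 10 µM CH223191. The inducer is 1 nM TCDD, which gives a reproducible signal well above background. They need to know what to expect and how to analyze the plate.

An antagonist test can mislead when the agonist is one that the antagonist blocks poorly. In short hepatoma assays, 100 nM SU5416 can retain most of its activity in 10 µM CH223191, although that activity requires AHR. Here the inducer is TCDD, which CH223191 does inhibit. The ordinary blockade experiment is therefore appropriate, and the combination should read well below TCDD alone.

1. Seed the cells evenly and assign wells to vehicle, antagonist alone, TCDD alone and the combination. The antagonist-only wells reveal any change in basal signal.
2. Dose with 10 µM CH223191 and 1 nM TCDD as assigned, keeping the solvent concentration identical throughout. Follow local rules for handling and disposing of dioxin.
3. Incubate for four hours, then lyse and measure luminescence. Check viability in parallel wells, since damaged cells also give less light.
4. Calculate the retained fraction as (combination − antagonist alone) / (TCDD alone − vehicle). A value of zero means complete blockade, and a value of one means none.
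5. Repeat with independent cultures and report the mean with a confidence interval. For 80% power at 5% significance, allow roughly 16 × (SD / difference)² replicates per group. Wells from a single plating are not independent replicates.
6. Read a clear fall in healthy cells as support for AHR-mediated induction. If there is no fall, examine the antagonist stock, dilutions and reporter before drawing any biological conclusion.

Successful blockade answers the laboratory's present question without a detour through receptor-deficient lines. The conclusion applies to TCDD, and any agonist found in the later survey will need its own antagonist titration. Evidence on which ligands escape, SU5416 included, is limited and differs among laboratories, so readers should verify sensitivity in their own clone whenever they change the inducer.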